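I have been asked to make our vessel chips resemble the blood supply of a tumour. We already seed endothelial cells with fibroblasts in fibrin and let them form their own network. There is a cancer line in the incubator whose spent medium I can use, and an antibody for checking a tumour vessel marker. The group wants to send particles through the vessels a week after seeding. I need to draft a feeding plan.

What matters most is that liquid still crosses the network on day seven. Mixing the media equally is tempting, and the marker would probably reward going higher still. But conditioned vessels keep sprouting and widening, and at half or more they become too misshapen to perfuse dependably. I will start at one-third and let flow decide.

I will condition 20 mL with about a million tumour cells for five days and clear the debris. All chips get complete medium for 24 hours, then lose supplemental VEGF and FGF, since that is the schedule this dose is known to suit. From 48 hours, each 3 mL feed contains 1 mL conditioned medium and 2 mL fresh medium carrying the other supplements at 1.5 times strength.

Some labs get open, unconditioned networks without withdrawal, so I should pilot both schedules, each with and without conditioning. The dose evidence is thin, so I will add a lower fraction and a matched cell-free medium control. I will keep whichever condition gives tortuous vessels that consistently carry 70 kDa dextran.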